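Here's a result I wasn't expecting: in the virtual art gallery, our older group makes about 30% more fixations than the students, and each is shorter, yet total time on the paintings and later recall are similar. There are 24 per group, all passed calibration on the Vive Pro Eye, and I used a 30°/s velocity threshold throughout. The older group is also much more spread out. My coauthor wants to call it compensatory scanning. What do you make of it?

I'd suspect fixation splitting before compensatory scanning. Glasses, drooping eyelids and smaller pupils make some older eyes harder to track, even after calibration passes. Noise crossing 30°/s, or a brief dropout, then cuts one fixation into two. That would explain the unchanged total time and the greater spread.

Plot fixation count against each person's sample-to-sample noise and data loss, within each group. Then bridge gaps under 75 ms, merge fixations less than 75 ms and about 1° apart, and try a noise-adaptive threshold. Check that velocity accounts for head movement, since the eyes counter-rotate while fixating.

If the effect survives in groups matched for data quality, with more real shifts between regions of the paintings, scanning probably does differ. Calling it compensatory still needs evidence that it helps older people's recall. Otherwise, report dwell time.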